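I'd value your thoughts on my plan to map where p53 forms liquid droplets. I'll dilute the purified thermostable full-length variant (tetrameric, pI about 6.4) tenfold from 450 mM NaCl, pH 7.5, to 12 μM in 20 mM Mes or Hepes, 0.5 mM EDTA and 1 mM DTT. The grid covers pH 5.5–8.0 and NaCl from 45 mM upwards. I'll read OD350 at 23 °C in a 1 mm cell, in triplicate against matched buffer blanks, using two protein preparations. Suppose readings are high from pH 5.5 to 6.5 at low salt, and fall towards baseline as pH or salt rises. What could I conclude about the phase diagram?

OD350 here measures light scattered by large particles, and liquid droplets, gels and amorphous precipitate all scatter. Your signal appears near or just below the pI and disappears with added salt, which suggests electrostatically driven association. That fits droplets, but would ordinary isoelectric precipitation look any different? I don't think it would, as low net charge and low salt favour that too. The thermostable variant makes unfolding less likely at 23 °C, but folded proteins can still precipitate, and replicates would simply reproduce either outcome.

So you could conclude that 12 μM p53 forms large assemblies at pH 5.5–6.5 and low salt. You would have a turbidity map, which you couldn't yet label as a liquid phase boundary.

I'd examine several turbid and borderline conditions by DIC microscopy, at the same time after dilution, looking for spheres that fuse and round up. I'd also add salt back to check that they dissolve, and ideally measure recovery after photobleaching. Check both pH 5.5 and 6.5, because the turbid region could contain droplets in one part and solids in another.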